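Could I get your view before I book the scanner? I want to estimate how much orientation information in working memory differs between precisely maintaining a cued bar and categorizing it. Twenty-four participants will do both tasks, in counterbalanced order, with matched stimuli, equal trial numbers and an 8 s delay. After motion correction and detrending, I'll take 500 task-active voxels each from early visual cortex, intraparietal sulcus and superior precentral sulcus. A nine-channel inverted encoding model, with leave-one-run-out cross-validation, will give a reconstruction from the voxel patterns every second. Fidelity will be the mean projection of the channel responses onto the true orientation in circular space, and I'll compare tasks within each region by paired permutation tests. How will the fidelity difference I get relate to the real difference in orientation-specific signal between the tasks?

My first thought is that categorizing might raise the overall BOLD level and pass for better orientation coding. Task responses are roughly 0.5–1% of baseline, and the tasks might differ by a few tenths of a percent, which could exceed the orientation-dependent modulation of perhaps 0.1% or less per voxel. But an offset unrelated to orientation adds the same channel profile whichever bar was shown. When I centre trials on evenly sampled orientations and project onto the true one, that contribution averages to zero. To matter, the extra activity would have to compress the tuned response or add substantial noise. Delay responses are well below the several percent that strong stimulation can evoke, so I don't expect saturation, and matched stimuli in the same people should give similar noise. A gain on the tuned response would count, but that is a real change in orientation signal.

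I also wonder about the scale. Single-trial noise probably exceeds the tuned signal several times over, so the estimated weights are noisy and reconstructions shrink. With one set of weights for both tasks, inversion is linear, the shrinkage is shared, and test noise mostly adds scatter. Separately trained models would each impose their own scale, which could distort the size of the difference, though they would usually preserve its direction.

I therefore expect your fidelity difference to track the real difference in orientation-specific BOLD signal, with the right sign and roughly in proportion within a region. I would book the scanner, train on both tasks pooled equally, and select voxels without favouring either. Report the difference in fidelity units, without treating it as an absolute amount of information or comparing its size across regions. Allow for the roughly 4–6 s haemodynamic lag when choosing the delay window.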